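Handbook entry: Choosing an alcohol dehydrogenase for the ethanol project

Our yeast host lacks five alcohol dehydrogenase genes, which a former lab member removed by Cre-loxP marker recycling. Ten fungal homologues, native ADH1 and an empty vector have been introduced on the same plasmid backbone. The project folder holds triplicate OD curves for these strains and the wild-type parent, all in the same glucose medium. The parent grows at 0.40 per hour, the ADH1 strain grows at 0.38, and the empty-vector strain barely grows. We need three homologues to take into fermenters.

Rank the homologues by growth rate in the existing host.

1. Divide the rate of the native rescue by that of the wild-type parent. This matters because repeated marker recycling can leave background damage that limits growth whichever enzyme is supplied. In such a host, even the native gene falls far short of wild type, and weak and strong enzymes look alike. Here the ratio is 0.38/0.40, or 0.95. The host can grow at practically full speed, so there is no reason to rebuild it.

2. Subtract the medium blank from each curve and plot ln(OD) against time. Fit a line to the exponential phase and record its slope as the growth rate. Use the slope because final OD can be the same for cultures that grew at quite different speeds.

3. Compare each homologue with the empty vector. That strain shows how much growth is possible without an added enzyme, so only rates clearly above it count as rescue.

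4. Order the homologues by mean rate, and show the individual replicates beside each mean. Treat differences no larger than the replicate scatter as ties, since their order could reverse on another day.

5. If a tie affects the shortlist, measure activity in cell extracts. Even healthy cells stop growing faster once they have enough of an enzyme, and the assay tells you whether the tied candidates are similar in activity.

6. Measure ethanol and by-products for the leading strains before settling on three. The fastest grower need not give the best yield or the cleanest product.

7. Record the promoter and plasmid type with the ranking. Growth reflects expression as well as catalysis, so confirm the order if the fermenter strains will carry fewer copies of the gene.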